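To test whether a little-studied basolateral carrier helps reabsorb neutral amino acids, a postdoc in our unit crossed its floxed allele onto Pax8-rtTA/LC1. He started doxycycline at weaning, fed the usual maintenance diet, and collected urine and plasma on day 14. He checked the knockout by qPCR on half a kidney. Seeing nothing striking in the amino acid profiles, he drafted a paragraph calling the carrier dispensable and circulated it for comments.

The conclusion is premature because nothing here shows that the carrier was absent. Unlike gut lining, tubular epithelium is not replaced every few days, and its transport proteins can outlive their transcripts by weeks. Cortex, where most amino acids are recovered, can be particularly slow and may keep the bulk of a stable carrier through day 14. Starting at weaning should not be counted on to speed this up.

I recommend repeating the experiment in adults with a five-week endpoint. Supply knockouts and littermate controls with 2% sucrose containing 2 mg/mL doxycycline during days 0–10, and boost during days 28–30. No later than day 28, assign both genotypes to isocaloric diets containing 18% or 40% casein, with the same induction age throughout. This challenge matters because a kidney with capacity to spare may leak very little until protein intake rises.

Use days 32–34 for acclimation to metabolic cages, restricting food to the 16 hours after lights-off. Gather urine over days 35–36 and finish with blood and kidneys. Examine the entire urinary profile, since exchangers that cooperate with the carrier may lose their substrates too. Plasma can stay normal despite substantial wasting.

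The decisive control is a membrane immunoblot of cortex, run separately from medulla so that quicker medullary loss cannot mislead him. After normalizing for loading, percent depletion is 100 × (1 − knockout/control), and it should reach about 90 in the relevant segment. Sections co-stained for B0AT1 will reveal whether proximal tubules have cleared the carrier. Both checks belong in the animals that supply the urine.

Five weeks with a booster is a starting point with narrow support, and a short-lived protein could be ready earlier. He should pilot the protein checks at roughly two, four and five weeks and hold a later cage reservation in case depletion is slow.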